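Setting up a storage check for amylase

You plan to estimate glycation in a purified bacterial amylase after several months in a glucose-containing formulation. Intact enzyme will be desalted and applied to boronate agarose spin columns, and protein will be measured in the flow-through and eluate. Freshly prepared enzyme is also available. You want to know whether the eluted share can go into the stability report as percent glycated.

Boronate binding can depend on buffer as well as on glycation. One small, acidic, non-glycosylated protein is known to bind substantially more, even unstressed, in 250 mM ammonium acetate or with MgCl2, likely inflating its apparent glycation. Amylase on agarose needs its own test.

Spin duplicate fresh and stored samples in 100 and 250 mM ammonium acetate, pH 8.6, without magnesium, eluting with 400 mM sorbitol. Keep 250 mM if fresh enzyme scarcely binds there. Switch to 100 mM if that reduces fresh binding to a few percent and stored enzyme remains distinctly higher.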